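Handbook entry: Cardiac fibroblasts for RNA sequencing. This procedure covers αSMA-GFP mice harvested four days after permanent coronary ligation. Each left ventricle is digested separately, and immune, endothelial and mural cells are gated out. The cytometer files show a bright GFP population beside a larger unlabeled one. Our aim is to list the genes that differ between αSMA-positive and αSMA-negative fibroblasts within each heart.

These profiles arise while fibroblasts are switching αSMA on, and GFP apparently follows days behind.

1. Co-stain GFP and αSMA at day 4. Expect most green cells to be genuine but about four-fifths of αSMA-positive cells to be unlabeled. Check locally, because the evidence covers one line.
2. If so, sort fixed cells by αSMA antibody under RNA-preserving conditions, because myofibroblasts in the GFP-negative tube would dilute expression differences. Test RNA quality first.
3. Alternatively, validate a harvest near day 10, when agreement should exceed 90% both ways, accepting that the biology differs.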